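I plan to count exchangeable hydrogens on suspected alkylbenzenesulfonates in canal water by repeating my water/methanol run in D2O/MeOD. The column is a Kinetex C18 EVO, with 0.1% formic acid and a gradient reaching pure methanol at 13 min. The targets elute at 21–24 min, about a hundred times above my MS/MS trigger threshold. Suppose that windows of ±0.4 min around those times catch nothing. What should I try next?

Most people would blame sensitivity, but deuterated eluents roughly halve the average signal, and you have a hundredfold margin.

Look instead at where your times come from. You are borrowing them from one solvent system for use in another, for peaks that emerge long after the composition has stopped changing. Such borrowing usually works during a steep gradient, probably because the rising solvent strength masks small differences between eluents. A constant-composition stretch can expose them, although the mechanism hasn't been established.

Your targets spend eight minutes or more in the methanol hold, and each has a polar head and a long apolar tail. On this column, such surfactants are known to come out much earlier in D2O/MeOD, by up to about 10 min, bunched into sharper peaks near the end of the gradient. Your windows would open after they had gone, and you could wrongly write them off as undetectable.

So before concentrating the sample or lengthening the run, search the earlier full-scan data, starting at 13–16 min. With just one exchangeable hydrogen, these acids give [M−D]⁻ at the same m/z as the normal ion. Then reacquire with an inclusion list active from 11 min to beyond 24 min, keeping the late end because some peaks don't move. Run an alkylbenzenesulfonate standard in both eluents, and accept pairs on accurate mass, corresponding fragments and homologues that move consistently.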